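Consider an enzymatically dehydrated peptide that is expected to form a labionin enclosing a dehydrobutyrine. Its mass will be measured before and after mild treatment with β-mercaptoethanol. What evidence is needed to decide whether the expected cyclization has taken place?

A thiol adduct adds the same mass whether it forms on dehydroalanine or dehydrobutyrine. It therefore proves leftover dehydroalanine only if dehydrobutyrine cannot react. Yet in at least one scaffold, dehydrobutyrine inside labionin reacts while its linear counterpart doesn't, so each peptide needs independent evidence, even with an unreactive linear control.

Closure consumes cysteine, so test a separate aliquot with iodoacetamide for +57.02 Da. Lanthionine also consumes cysteine, so identify the ring by hydrolysis, derivatization and LC-MS. Accept cyclization when free cysteine is absent and the ring is labionin, regardless of mercaptoethanol addition.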